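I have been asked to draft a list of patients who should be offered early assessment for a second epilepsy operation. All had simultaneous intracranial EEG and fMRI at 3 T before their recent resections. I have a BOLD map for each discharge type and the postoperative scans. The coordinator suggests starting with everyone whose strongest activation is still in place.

This list is really a prediction of failure, so I need to know when a spared peak supports one. Contacts suppress signal within about 1.75 cm, which may make the true focus look like a minor cluster. Patients who lost such a cluster often do well. Including them could turn a dependable warning into one that is wrong about a third of the time.

I will threshold positive responses at z > 3.1 and cluster P < 0.01, then keep maps where 0.0813·z1 + 0.6135·(z1 − z2) > 1, with z1 and z2 the top two cluster peaks. After coregistering each cavity, I will inspect every cluster in every retained map.

A map supports listing someone only if no significant cluster was resected. If the peak survived but part of its cluster or a weaker one was removed, I will write "indeterminate" and leave referral to clinical judgement. Everyone still needs follow-up.

The evidence is thin and other labs' results are mixed, so I will first try this rule on our older cases, at several thresholds.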